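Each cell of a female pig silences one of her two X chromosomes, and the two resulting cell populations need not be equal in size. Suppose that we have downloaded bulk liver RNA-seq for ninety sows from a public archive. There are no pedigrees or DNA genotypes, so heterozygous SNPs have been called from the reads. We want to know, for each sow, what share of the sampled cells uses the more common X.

Allele counts on the X answer this only if the same library is balanced elsewhere. A few public libraries are also lopsided on autosomes, perhaps through pooling, contamination or chimerism, although the cause is unsettled. They can survive reference-bias filtering and give precise, uniform X estimates that exaggerate skew.

Therefore analyze three chromosomes per sow: the X and the two autosomes nearest it in length, with identical calling and thresholds. Correct mapping bias, require ten reads per allele, retain each gene's deepest SNP, and discard sites whose mean reference fraction across sows falls outside 0.40–0.60. Omit pseudoautosomal and escape regions from the X. Convert each reference fraction r to x = max(r, 1 − r). Given at least ten SNPs, fit Normal(x; μ, σ) + Normal(x; 1 − μ, σ) by maximum likelihood, with μ between 0.5 and 1.

**Reject any sow for which either autosome gives μ of 0.60 or more.** This cutoff is empirical, so confirm that most autosomal fits lie below it. For the remaining sows, the X estimate approximates the share sought, although values under 0.60 are hard to tell from balance.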